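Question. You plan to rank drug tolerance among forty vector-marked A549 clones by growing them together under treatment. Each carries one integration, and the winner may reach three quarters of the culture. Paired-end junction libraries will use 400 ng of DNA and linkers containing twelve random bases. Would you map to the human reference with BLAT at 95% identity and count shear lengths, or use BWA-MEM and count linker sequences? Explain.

Model answer. Unequal copy number is the obvious worry, but every clone has one integration, so none is counted twice.

What matters more is that the first route discards evidence at a fixed score before anyone inspects it. Such rules lose real cases of a particular kind. A default intensity filter in metabolite mass spectrometry, for example, can strip away the faint companion ions needed to work out a compound's mass, although its main ion is still found.

Here each clone's reads cover the same stretch of genome and can miss the score together, probably where the cell line departs from the reference. A tolerant clone could thus be recorded as killed, with its rivals promoted.

I would take the second route. A 95% whole-read cutoff can silently remove even the winner, so I would filter on mapping quality, an exact match at the first three genomic bases and at least 60 aligned bases. The random bases serve as unique molecular identifiers, and each site's share of them estimates abundance. Shear lengths run out for a large clone, so three quarters can read as about half even after correction. Finally, I would test the settings on known clones and mixtures, checking each clone for dropout.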